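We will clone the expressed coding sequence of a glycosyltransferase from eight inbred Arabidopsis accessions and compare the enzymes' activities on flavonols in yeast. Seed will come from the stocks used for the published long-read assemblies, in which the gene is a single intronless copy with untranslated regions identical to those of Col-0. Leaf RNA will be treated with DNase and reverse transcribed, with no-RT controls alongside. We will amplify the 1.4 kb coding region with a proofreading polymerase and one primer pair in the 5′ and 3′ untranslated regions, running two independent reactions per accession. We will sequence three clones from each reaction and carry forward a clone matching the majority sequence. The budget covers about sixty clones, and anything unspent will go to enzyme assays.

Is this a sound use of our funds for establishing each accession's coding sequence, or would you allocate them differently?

Sequencing six clones per accession makes sense when a PCR product may contain several genuine sequences that must be separated and counted. Little in this proposal suggests that it will. The accessions are inbred, so two different alleles are unlikely. The gene is single copy in each assembly, so there is no duplicate to amplify alongside it. It has no introns, making alternative splice forms improbable, and editing of a nuclear transcript is not a realistic concern in Arabidopsis. Identical untranslated regions also remove the risk that the primers will fail in a divergent accession.

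The remaining differences among clones should therefore be errors from reverse transcription or PCR. With a proofreading enzyme and a 1.4 kb insert, I expect most clones to be correct. A majority vote would identify the exceptions, but you already have a better means of doing so. Each accession has an assembly made from the same seed stock, and an intronless coding sequence can be read directly from it. A clone that matches that sequence is confirmed by an independent method, since a cloning error and an assembly error are very unlikely to coincide. Five more clones would add almost nothing.

The assemblies could contain an occasional mistake, particularly a small indel in a homopolymer, but this would show up as a disagreement with the clone and can be handled when it occurs. Genomic contamination would not change the sequence obtained, and your DNase treatment and no-RT controls already support the claim that it is expressed.

I would therefore allocate the funds differently, and I am confident that this will cost you no useful accuracy. Run one reaction per accession, sequence one clone across its entire insert, and carry it forward if it matches that accession's assembly. Where it does not, sequence the product of an independent reverse transcription and PCR directly to establish which version is right, and pick another clone if needed. I would expect you to use about ten to twelve clones instead of forty-eight. The savings should go to replicate enzyme assays, where distinguishing modest differences among accessions will be much harder.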